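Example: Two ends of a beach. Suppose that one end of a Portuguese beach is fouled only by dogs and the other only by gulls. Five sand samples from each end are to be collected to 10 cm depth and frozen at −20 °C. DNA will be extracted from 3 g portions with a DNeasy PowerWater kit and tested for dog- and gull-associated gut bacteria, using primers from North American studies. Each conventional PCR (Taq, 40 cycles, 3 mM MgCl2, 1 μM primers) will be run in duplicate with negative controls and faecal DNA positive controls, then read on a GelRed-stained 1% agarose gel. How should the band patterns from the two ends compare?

The usual targets are dog-associated Bacteroidales and the gull bacterium Catellicoccus marimammalium. Could North American primers miss them in Portugal, or detect the wrong animal? That would require local hosts to lack these bacteria, carry variants mismatched at the primer sites, or share them widely. Carriage varies between individuals, but these associations follow host biology much more than geography, and dog and gull guts are very different habitats. Fouled sand also pools many droppings, and the faecal controls check that each assay amplifies.

The patterns should therefore be complementary, with dog-marker bands at the dog end, gull-marker bands at the gull end, and the other marker absent from each. Lightly fouled samples may be faint or blank.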